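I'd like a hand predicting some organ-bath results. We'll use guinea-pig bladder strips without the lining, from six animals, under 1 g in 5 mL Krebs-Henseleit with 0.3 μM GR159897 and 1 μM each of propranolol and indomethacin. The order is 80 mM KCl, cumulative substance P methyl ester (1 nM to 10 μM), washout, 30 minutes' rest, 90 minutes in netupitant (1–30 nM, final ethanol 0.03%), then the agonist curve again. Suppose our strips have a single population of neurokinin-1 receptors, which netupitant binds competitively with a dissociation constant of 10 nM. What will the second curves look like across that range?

Let's put the competitive relationship on the board: the dose ratio is one plus the antagonist concentration divided by its dissociation constant. GR159897 limits any neurokinin-2 contribution at high agonist concentrations, and 90 minutes should allow netupitant to approach equilibrium.

Could the second curve move without the drug? Neurokinin-1 receptors do desensitise after 10 μM agonist, but we allow two hours after washout, ample for substantial recycling and recovery. Bladder strips normally stay responsive that long, and 0.03% ethanol, about 5 mM, is too little to affect contraction appreciably. To mimic our highest dose, these effects would need to cost us fourfold in potency, which is unlikely. Slight drift could blur the lowest doses, and a parallel vehicle strip would measure it.

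So we expect parallel rightward shifts with an essentially unchanged maximum. The EC50 should rise about 1.1-fold at 1 nM, 1.3-fold at 3 nM, twofold at 10 nM and fourfold at 30 nM, or 0.04, 0.11, 0.30 and 0.60 log units. The lowest two curves will be hard to distinguish from control, while 30 nM should separate clearly. Our Schild slope should be near one, with a pA2 near 8.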